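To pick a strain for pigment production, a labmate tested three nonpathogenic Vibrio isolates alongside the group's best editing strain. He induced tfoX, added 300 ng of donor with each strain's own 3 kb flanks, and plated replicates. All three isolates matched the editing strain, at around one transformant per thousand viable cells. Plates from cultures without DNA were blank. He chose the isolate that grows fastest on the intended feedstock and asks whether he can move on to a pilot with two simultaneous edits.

He can go ahead. The concern with a screen based on tfoX is that an isolate short of QstR, the other regulator of DNA uptake and integration, may give only rare colonies and be wrongly rejected. Such an isolate merits a second test with tfoX and qstR expressed together.

Every candidate here already performs as well as the group's best strain. None was marked down for weak transformation, and strong transformers are expected to gain little from added qstR. His existing plasmid is adequate, and growth on the feedstock is a reasonable basis for choosing.

For the pilot, he should keep the same induction conditions and mix the selectable donor with an excess of a second donor carrying an unmarked edit. After selecting for resistance, he should screen colonies by PCR and divide the number carrying the unmarked edit by the number tested. That fraction will tell him whether multiplex editing is practical, which the single-marker frequency cannot establish.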